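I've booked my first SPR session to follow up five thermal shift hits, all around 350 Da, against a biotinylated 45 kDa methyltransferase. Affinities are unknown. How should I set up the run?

Capture the protein on a streptavidin chip and run multicycle concentration series at 25°C. Aim for 3,000 to 5,000 RU, giving a theoretical maximum of about 23 to 39 RU for your compounds. Remove free biotin beforehand, load at 5 to 20 µg/mL, then block both the protein and empty reference surfaces with biocytin.

Start with 20 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP, 0.05% Tween 20 and 2% DMSO. Match sample DMSO carefully and include a solvent correction series from about 1.5 to 2.8%, because small mismatches can swamp binding.

After five to ten buffer injections, run eight threefold dilutions, ascending to 100 µM if soluble, with duplicates and interspersed blanks. Use 30 to 50 µL/min, 60 seconds of association and 120 to 300 seconds of dissociation. Skip regeneration, and switch to single-cycle kinetics if anything dissociates slowly.

Inject SAH at the start and periodically to track surface activity. If it doesn't bind, try fresh protein at 10 to 15°C. Retest silent hits with saturating SAM or SAH in the buffer, since some need the cofactor.

Subtract both reference and blanks, then fit square sensorgrams at steady state and curved ones kinetically. Responses well above the theoretical maximum suggest aggregation or nonspecific binding.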